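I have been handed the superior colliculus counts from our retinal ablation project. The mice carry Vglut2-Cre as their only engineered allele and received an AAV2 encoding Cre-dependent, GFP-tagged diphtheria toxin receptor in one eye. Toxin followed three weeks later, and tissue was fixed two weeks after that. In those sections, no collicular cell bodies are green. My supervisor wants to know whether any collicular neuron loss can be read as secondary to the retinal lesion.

Can I trust dark cells at the endpoint? I couldn't with an inherited receptor allele, since recombined cells can be vulnerable at dosing and lose their fluorescence later. But this receptor arrived through the eye, and AAV2 does not appreciably cross synapses. Collicular neurons have no receptor gene to switch on, whatever their Cre history.

I'll therefore proceed normally. I'll count neurons in matched strips of contralateral colliculus, express them as a percentage of counts in Cre-negative littermates given vector and toxin, and interpret any deficit as secondary.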